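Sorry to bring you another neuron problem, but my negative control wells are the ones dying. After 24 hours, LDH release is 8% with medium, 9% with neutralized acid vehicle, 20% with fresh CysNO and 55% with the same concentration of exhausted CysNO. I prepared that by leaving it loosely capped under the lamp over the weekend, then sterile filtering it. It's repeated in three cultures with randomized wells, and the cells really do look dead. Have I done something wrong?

Probably not in your handling of the cells. The effect looks real, but exhausted CysNO isn't necessarily inert, and a weekend of light and air can create toxic products. Treat that stock as a separate treatment, and compare fresh CysNO with your vehicle for now. The culprit is uncertain, but I'd consider these, in order:

1. Excitotoxic products are my best bet. Cysteine sulfinate, cysteate and S-sulfocysteine all activate glutamate receptors. Rescue by 10 µM MK-801 plus 10 µM NBQX would support this.
2. Peroxide may have accumulated. Pretreat the solution with catalase, around 200 U/mL for 15 minutes, and look for protection.
3. Evaporation, a pH shift or filter leachate could contribute. Check the volume and the dosed medium's pH, and put vehicle through the same weekend and filtration. If that kills cells, use a sealed tube and a prerinsed filter.

Run these together on one plate alongside fresh and exhausted CysNO, including blockers alone. Add matched nitrite plus cystine (half the CysNO molarity) to test the expected breakdown products.

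For future controls, decompose an aliquot of the same day's batch for only as long as it takes to lose the 338 nm peak, and use it promptly. Losing the peak only tells you the CysNO is gone, so check that LDH release matches vehicle before calling it a negative control. If it is still toxic, use the nitrite and cystine mixture, with cysteine as a separate control.

Include the blockers with fresh CysNO too, because some of that 20% could come from the same products rather than from NO.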